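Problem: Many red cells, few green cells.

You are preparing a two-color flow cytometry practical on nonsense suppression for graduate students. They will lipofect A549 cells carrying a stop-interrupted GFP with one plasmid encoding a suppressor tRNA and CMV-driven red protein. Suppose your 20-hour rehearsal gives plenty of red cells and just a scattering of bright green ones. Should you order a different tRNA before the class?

Reporting "good transfection, poor tRNA" could condemn a perfectly good suppressor. In lipofected A549 cells, carrying a Pol II marker on the tRNA plasmid greatly reduces how many cells show readthrough. With CMV, marker-positive cells remain about as numerous at 20 hours, and the few responders are about as bright as usual.

Run the construct alongside a version without the marker cassette, using equal copy numbers and promoterless filler to even out total DNA. At the class's endpoint, compare green cells as a percentage of all live cells.

Why would the marker interfere? It might draw the plasmid to nuclear sites favoring Pol II, or its expression might compete for resources. Both are only possibilities, and you can choose a plasmid without settling the cause.

If the combined construct trails, try co-transfecting a separate red marker plasmid first. This is not a proven rescue, so score the green percentage again. Give the students whichever two-color preparation yields enough green cells for their exercise.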